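A cell biologist would naturally assume that a cell displaying myelin-lineage markers has joined that lineage. But stromal cells from rat fat carry several such markers before anyone tries to reprogram them, and a single added factor induces another without full conversion. Trust the markers, and success is overstated.

An immunologist might be equally confident about macrophage markers. In inflamed mouse skin, however, they also appear on cells that probably have a different origin, and treatments meant to remove macrophages can remove these as well. In each case, "specific" meant only that the marker hadn't turned up elsewhere in the places first searched.

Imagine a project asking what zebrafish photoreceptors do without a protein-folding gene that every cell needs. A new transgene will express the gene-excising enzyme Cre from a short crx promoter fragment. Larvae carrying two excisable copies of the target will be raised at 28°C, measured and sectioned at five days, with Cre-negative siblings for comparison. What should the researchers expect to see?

Damaged photoreceptors are likely, but there may be more. The promoter fragment is this project's marker, and any other tissue that uses it will lose the gene, much as bystanders are lost along with macrophages. Jumbled retinal layers or small larvae might then be read, too generously, as evidence of what photoreceptors do.

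Mice suggest where to look. Their 12-kb Crx-Cre also acts in the brain and in the pigment epithelium behind the retina. Using it to remove both cytosolic HSP90 chaperones causes retinal whorls, poor growth and early death. With the 219-kb BAC-Crx-Cre, layering and growth are normal, though the light-catching outer segments still never form. That makes the BAC line the choice for essential genes in mice, even though the evidence is narrow and the epithelium's guilt unproven.

Whether the fish transgene strays needs its own test. The researchers should cross it to a ubiquitously driven Cre reporter and survey whole larvae, including sections of epithelium and brain. If those tissues glow, they should try a BAC-based driver and screen it the same way before making knockouts.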